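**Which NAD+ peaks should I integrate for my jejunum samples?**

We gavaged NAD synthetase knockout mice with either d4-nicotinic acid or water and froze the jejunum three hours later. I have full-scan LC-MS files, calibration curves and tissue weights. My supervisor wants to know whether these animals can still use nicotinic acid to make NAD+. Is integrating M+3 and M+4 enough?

**Best answer:** No, you need M+0 too. Your tracer can become nicotinic acid riboside (NAR), and BST1 can trade its deuterated base for the mouse's own nicotinamide. The resulting nicotinamide riboside (NR) makes unlabeled NAD+ without synthetase, so your two peaks could miss nearly everything.

Convert M+0 through M+4 to nmol/g, correcting for natural abundance. Subtract the water group's mean from the dosed mean for unlabeled and total NAD+, with confidence intervals. A higher total shows that the pool grew. A matching M+0 gain, alongside more labeled NAR and unlabeled NR, supports base exchange.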